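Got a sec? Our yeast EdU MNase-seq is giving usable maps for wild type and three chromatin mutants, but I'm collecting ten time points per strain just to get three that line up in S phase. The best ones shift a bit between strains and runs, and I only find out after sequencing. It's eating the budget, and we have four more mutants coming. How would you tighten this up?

Keep collecting the time course, but choose samples by flow cytometry before making libraries, matching on fraction of genome replicated.

1. At each time point, fix about 0.5 ml in 70% ethanol. Crosslink, quench and freeze the main sample at -80°C, holding off on MNase.
2. Stain the aliquots with SYTOX Green after RNase and proteinase K, and estimate progression from mean DNA content between 1C and 2C.
3. Pick the three closest to your targets, say 20%, 45% and 70% replicated. Do this every run, with wild type alongside.
4. If you need very early S, where flow is insensitive, use qPCR on the EdU pull-down at an early origin, its flanks and a late region.
5. If the choice is still unclear, sequence four or five barcoded candidates at about a million reads each, then go deep on those with matching EdU spread around early origins. This also helps when mutants alter origin usage.

Run a flow-only pilot for each new mutant to centre its window, which should let you collect five or six points. Keep density, arrest time and release temperature fixed. Going from ten libraries to three or four cuts those costs by 60 to 70%.

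Do those pilots with and without EdU, since doses that wild type tolerates can activate the checkpoint and stall S phase in cac1Δ, and possibly other assembly mutants. Later sampling won't remove that stress. If EdU stalls a mutant, use a heavy-to-light isotope shift and CsCl gradients for both it and wild type, accepting weaker enrichment and losing the earliest time points.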